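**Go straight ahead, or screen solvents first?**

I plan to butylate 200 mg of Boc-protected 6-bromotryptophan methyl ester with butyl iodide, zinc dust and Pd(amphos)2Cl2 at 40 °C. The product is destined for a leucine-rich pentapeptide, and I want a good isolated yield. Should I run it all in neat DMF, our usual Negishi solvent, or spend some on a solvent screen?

**Best answer:** A greasy target and a single polar solvent raise the question of whether the reactant will dissolve. When it doesn't, the intended reaction can be starved while side reactions continue. That is probably why hydrophobic bromotryptophan pentapeptides stall and lose bromine in neat DMF, and why they are better run in DMF with a minority of DMSO.

But the trouble requires a poorly soluble substrate in the vial during the coupling. Yours is a protected amino acid, for which neat DMF works well. The leucines arrive only afterwards.

So skip the screen and use anhydrous, degassed DMF. Take 4.4 equivalents of activated, dried zinc, 10 mol% catalyst and four equivalents of iodide, and stir vigorously under argon at 40 °C for 24–48 hours.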